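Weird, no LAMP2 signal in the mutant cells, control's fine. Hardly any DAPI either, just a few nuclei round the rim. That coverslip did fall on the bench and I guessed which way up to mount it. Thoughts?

The coverslip most likely lost its cells in the fall or went on upside down. With DAPI missing too, it tells you nothing about LAMP2 in the mutant.

1. The cells were scraped off. A bare centre with survivors round the rim fits landing face down or sliding on the bench. Those nuclei will focus normally, and you will need another coverslip.
2. It is mounted upside down. The cells would be on the exposed face, where they dry out, get wiped off when you clean the glass, and lie beyond the reach of many oil objectives. If the DAPI was in the mountant, only cells reached by overflow at the rim would stain, which fits nicely.
3. The mutant cells detached earlier, or were sparse to begin with. This becomes likelier if their other coverslips are bare too. Coat with poly-L-lysine or fibronectin, and add washes gently down the side of the well.

To tell these apart, use a dry 10x or 20x objective with phase contrast and focus through both faces of the coverslip, without wiping it or adding oil. Cells roughly 170 µm from the mountant layer mean it is inverted. If neither face has cells, they are gone.

If it is inverted and still has cells, soak it off in PBS, restain with DAPI and remount it cells down. Alternatively, put mountant and a second coverslip on top for a quick look. Either way, I would repeat the staining before comparing intensities, with duplicate mutant and control coverslips processed together and checked for cells before fixing. If LAMP2 is still absent in a healthy monolayer with good DAPI, confirm that by western blot.

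Next time one falls, scratch near the edge with a needle under the tissue culture microscope. The cell side is the one where you leave a track in the monolayer.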